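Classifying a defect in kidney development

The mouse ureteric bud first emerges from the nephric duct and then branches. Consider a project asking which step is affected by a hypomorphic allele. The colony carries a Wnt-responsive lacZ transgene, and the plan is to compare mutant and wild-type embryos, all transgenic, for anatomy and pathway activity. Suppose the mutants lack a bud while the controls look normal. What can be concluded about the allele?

Such a result would describe the allele and transgene together. Putting a reporter in both groups seems to cancel its influence, but any interaction with the mutation occurs only in the mutants and is counted as the mutation's effect. Normal controls do not settle the matter, since healthy tissue may withstand a disturbance that weakened tissue cannot.

The Drosophila eye disc shows how this can change a diagnosis. Partial knockdown of Cdc16 allows the morphogenetic furrow to form, though it progresses poorly. Add a dpp-lacZ reporter and the furrow does not form, even though discs with the reporter alone make one. The reporter's overall signal is not detectably changed by the knockdown, so it offers no warning. This enhancement is known for one reporter line, RNAi line and driver. Its extension to mouse hypomorphs is not established, so the kidney project needs its own comparison.

1. Arrange matings in which the reporter segregates, giving mutant littermates with and without it. Retain wild-type embryos of both kinds.
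2. Collect embryos at matched stages, under conditions in which the mutant defect could still worsen. A bud that is already absent cannot reveal enhancement.
3. Visualize the epithelium independently of lacZ, for example by E-cadherin staining, so that every embryo is judged in the same way.
4. Classify the defect in reporter-free mutants. A bud that has emerged shows that initiation occurred, however poorly it branches.
5. Compare bud presence and tip number between the two mutant groups. A consistent difference means that the transgene, or something inherited with it, modifies the phenotype.

Where severity is the same in both groups, proceed with the original design and use the reporter to read Wnt activity. Where only carriers lack a bud, assign that loss to the combined genotype and describe the allele by what its reporter-free embryos show.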